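In Gq/11-knockout HEK293 cells, at least one nematode Gαq gives no rise in inositol monophosphate (IP1) over empty vector at up to 100 µM carbachol, whereas mouse Gαq responds through the cells' own M3 receptors. Co-expressing either RIC-8A or extra M3 alone still gives no IP1 response from the nematode protein, but co-expressing both gives a dose-dependent response. If you try one addition at a time and drop each that fails, you risk calling a working protein inactive. Results differ between labs, however, so check this in your own system.

RIC-8A helps Gα proteins fold and promotes their nucleotide exchange. One unproven explanation for the rescue is that RIC-8A corrects poor folding while extra M3 offsets weak receptor coupling. Alternatively, both could amplify a single weak signal that becomes detectable only when they are combined. Either way, supply both by default.

1. Transfect 2.8 million cells per 10 cm dish, in suspension, with plasmids for Gαq (3 µg), RIC-8A (2 µg) and M3 (0.6 µg) plus 2.4 µg empty vector, using 24 µL of 1 mg/mL polyethylenimine. This ratio works but is not known to be optimal.

2. After 48 hours, measure IP1. One workable recipe is to stimulate 50,000 cells per well of a 384-well plate with carbachol for 40 minutes at 37 °C in LiCl buffer.

3. On your first plate, compare your Gαq alone, with RIC-8A, with M3 and with both, keeping DNA at 8 µg per dish. Include mouse Gαq and no-Gαq controls carrying the same additions, and titrate carbachol up to 100 µM. If any condition rises clearly with dose above its control, confirm the simplest such condition in three independent transfections. If none does, troubleshoot the assay when mouse Gαq is also flat, and otherwise your protein's expression and location.

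4. Report any additions alongside your potencies, because values obtained with both apply to cells overexpressing receptor and RIC-8A.

The need for both additions applies to Heterodera schachtii Gαq in the IP1 assay, whereas mouse Gαq needs neither. C. elegans Gαq responds by IP1 and calcium with both present, but whether it needs both is unproven. With other invertebrate proteins, receptors or cell lines, treat the combination as the first thing to try and run the same check. If your protein stays silent, try a calcium readout or another receptor before calling it inactive. Otherwise, keep both additions unless a simpler condition responds well.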